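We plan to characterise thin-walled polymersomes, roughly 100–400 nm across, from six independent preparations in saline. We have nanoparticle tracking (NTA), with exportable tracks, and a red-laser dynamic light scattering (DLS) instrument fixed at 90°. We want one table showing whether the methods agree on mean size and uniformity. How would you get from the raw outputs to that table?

Your instruments weight the same population differently, one by number and the other by brightness, which invites translating one into the other. But a translation that gives little weight to either end of the range can erase real breadth, and it cannot recover objects that went undetected.

For hollow particles, the natural translation is the thin-shell scattering weight, which with your optics peaks near 225 nm and disappears near 350 nm, inside your range. Probably for that reason, converting extruded phosphatidylcholine vesicle data typically leaves the relative variance about 40% below the DLS polydispersity index (PDI), while doing little for the means. Your polymersomes could likewise look falsely uniform. That is only a suspicion, as the lipid evidence is limited and doesn't cover polymers.

Start with the native, number-weighted NTA distribution. Estimate it by iterative maximum likelihood, beginning with a flat distribution and stopping once chi-squared changes by less than 1%. Tabulate its mean against the cumulant diameter, and its variance divided by the squared mean against PDI. Then calculate converted values for all six preparations, and see which weighting follows DLS more closely before choosing. If the problem carries over, converted widths should sit consistently low, with native ones nearer PDI. Label each weighting, and don't claim uniformity from a converted value below 0.1 alone.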